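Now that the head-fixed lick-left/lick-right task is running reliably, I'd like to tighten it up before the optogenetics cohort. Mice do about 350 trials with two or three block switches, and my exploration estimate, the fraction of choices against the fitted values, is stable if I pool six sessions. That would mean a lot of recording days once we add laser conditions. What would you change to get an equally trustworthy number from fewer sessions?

I'd shorten the blocks first. With only two or three switches, most trials come when the better side is obvious and tell you little about how choice depends on value. Try unsignalled blocks of 40 to 60 trials, giving about six to eight switches, with reward probabilities around 70:10 or 80:20. Allow a week or two to adapt, and lengthen them again if mice stop tracking.

Then replace the fraction of choices against fitted values with the softmax temperature from a hierarchical model that includes side bias and a decaying trace of past choices. Your current measure counts a near tie the same as a large departure, and shifts with the learning rate. It also counts habitual licks to the old side as exploration. That habit can last dozens of trials after a switch, so fit the trace's decay rather than using one-trial stickiness. Share parameters across each mouse's sessions, estimate the laser effect as an offset on both temperature and trace weight, and trim disengaged final trials by a fixed rule.

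The biggest saving should come from interleaving laser on a random 25 to 30% of trials, so that daily variation largely cancels. Use a masking light and opsin-negative controls. If stimulation affects learning or carries over, randomise by block instead.

Before retraining, refit your existing data in subsets of two, three and four sessions to see what the analysis alone buys. Then simulate the new schedule with your smallest interesting laser effect, checking that you can tell a change in temperature from one in habit, and book days from that, since laser trials will limit precision.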